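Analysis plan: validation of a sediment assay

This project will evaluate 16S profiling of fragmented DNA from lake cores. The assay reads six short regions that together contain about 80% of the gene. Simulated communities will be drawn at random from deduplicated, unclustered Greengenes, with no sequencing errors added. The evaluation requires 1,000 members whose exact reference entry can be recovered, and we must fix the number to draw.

We will assume a unique fraction, p, of 0.39, compared with roughly 0.2 for V4. Coverage would suggest far more, but although added regions shrink sets of indistinguishable entries, most retain neighbours differing only in unsequenced positions.

We will draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 1,000, about 2,720, for 99% assurance. Because this p derives from one panel, we will first check it by extracting our sequenced regions from every database entry and counting amplified entries whose combined pattern occurs once. N will be revised accordingly.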